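A hasty analyst, sequencing bacteria mixed with mammalian cells, counts every read that fails to match the host as bacterial. Repetitive host DNA also lands in that pile, however, exaggerating bacterial coverage and sometimes assembling into false plasmids.

A similar error arises when virus-like particles are labelled with dye. The preparation glows brightly, but vesicles that accompany the particles through purification can hold almost all the label. In each case, a mixed pool has been named after one member.

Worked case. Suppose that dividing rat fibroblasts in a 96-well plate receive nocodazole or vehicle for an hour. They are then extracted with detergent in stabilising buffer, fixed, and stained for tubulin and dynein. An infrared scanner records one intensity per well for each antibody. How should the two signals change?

The well is another mixed pool. Microtubules are its intended member, while nuclei, like the repeats and vesicles, are counted unasked. Dynein intensity may therefore overstate what remains on microtubules, making the motor seem resistant to release.

Tubulin should fall, but the analogy cannot give dynein's direction. That comes from extracted human cells, where nocodazole raises dynein, dynactin, BICD2 and LIS1, probably because they accumulate on the nuclear envelope.

Suspect a rise in the fibroblasts too, and read each well as the sum of all retained structures. Use MAP4 or EML4 as the control for release. To settle where dynein goes, examine drug and vehicle wells under a microscope, both extracted and unextracted, for staining around the nucleus.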